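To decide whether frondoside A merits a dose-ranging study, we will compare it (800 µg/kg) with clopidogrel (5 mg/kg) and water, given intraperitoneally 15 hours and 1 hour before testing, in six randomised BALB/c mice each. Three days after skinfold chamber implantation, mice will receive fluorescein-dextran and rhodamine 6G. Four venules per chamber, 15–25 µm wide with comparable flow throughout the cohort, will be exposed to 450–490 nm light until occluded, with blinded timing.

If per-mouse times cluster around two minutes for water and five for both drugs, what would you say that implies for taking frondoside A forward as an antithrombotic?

I first want to know whether anything besides thrombus formation could separate these groups. Wider venules take longer to plug, and flow alters both platelet delivery and shear, so a drug that changed vessel tone could shift occlusion times. But the venules are all 15–25 µm wide with comparable flow. To explain a 2.5-fold delay, I would need a large, systematic imbalance, such as treated vessels sitting at one end of that range and controls at the other. With randomised mice and comparable flow, I see little reason to expect that.

Next I wonder whether the injury is really equal, since it depends on circulating fluorescein and the light reaching it. Frondoside A is a saponin, so it could conceivably cause dye leakage or release light-absorbing haemoglobin. However, 800 µg/kg is only about 20 µg per mouse, absorbed from the peritoneum into blood rich in protein and cholesterol that bind it. The photochemical dose would have to fall by roughly half or more, which would mean conspicuous leakage or dim vessels. That seems unlikely here. Surgery, dyes and injection schedule are shared, so their effects should cancel.

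I would read five minutes against two, consistent across mice, as a real antithrombotic effect in this model, with clopidogrel confirming that the assay responds as it should. That justifies the dose-ranging study. Similar times at one dose each don't establish equal potency or a shared mechanism, so I would take frondoside A forward with doses bracketing 800 µg/kg, adding bleeding time and platelet counts to begin defining its useful window.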